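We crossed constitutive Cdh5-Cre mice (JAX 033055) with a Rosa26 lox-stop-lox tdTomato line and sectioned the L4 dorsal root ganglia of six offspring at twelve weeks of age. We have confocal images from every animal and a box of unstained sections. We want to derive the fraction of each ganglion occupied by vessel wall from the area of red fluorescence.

A cell is red if Cre ever excised its stop cassette or an ancestor's. This driver recombines nearly all dorsal root and nodose ganglion neurons, probably through brief embryonic activity, while sparing sympathetic stellate neurons. Therefore, expect red area = endothelium + sensory neurons + blood-derived cells, which overestimates vessel wall.

Stain spare sections for CD31 and NeuN, then divide tubular CD31-positive area by ganglion area. Count the fraction of NeuN-positive neurons that are red, since the evidence rests on one Rosa26 allele. For endothelial labeling that spares these lumbar neurons, use Tie2-Cre.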